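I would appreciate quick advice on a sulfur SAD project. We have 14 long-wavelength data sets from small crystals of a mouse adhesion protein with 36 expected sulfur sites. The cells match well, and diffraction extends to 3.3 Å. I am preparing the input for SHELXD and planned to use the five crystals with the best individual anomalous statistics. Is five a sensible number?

Use all fourteen, and choose the merging software carefully. Individual anomalous statistics are mostly noise at this signal level, and conventional scaling can leave enough error to erase the 1% differences even after pooling. Run phenix.scale_and_merge on the consistently indexed, unmerged files, preserving separate Friedel mates, so that they receive local scaling and anomalous weighting. Five crystals may also give too little multiplicity, as you want a few hundred. Support for this advice is narrow, so compare merges in SHELXC, and drop crystals only for real non-isomorphism or a clear improvement.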